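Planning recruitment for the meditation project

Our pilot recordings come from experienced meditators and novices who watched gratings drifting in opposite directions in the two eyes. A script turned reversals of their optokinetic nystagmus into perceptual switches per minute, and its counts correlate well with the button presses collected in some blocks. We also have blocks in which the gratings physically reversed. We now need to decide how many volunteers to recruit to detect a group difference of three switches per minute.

Convert the target into detector units first. Eye-based counts tend to run high in slow switchers and low in fast ones despite good correlation, so a real gap of three will probably look smaller.

1. Fit M = hT + f in each group, with script rate M and reference rate T. The slope estimates the fraction of switches caught, and the intercept estimates false detections per minute.
2. Check the fit on the physical reversals, because noisy button presses also flatten the slope.
3. Compare coefficients, blinks and tracking loss across groups, because unequal errors can even enlarge a gap. If they differ, plan on rates corrected separately as (M − f)/h.
4. With shared errors, calculate sample size for a difference of 3h, using the raw pilot standard deviation so that the scales match. This matters most, since at a given standard deviation recruitment scales as 1/h². An h of 0.7 would roughly double it.
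5. Bootstrap pilot volunteers through the calculation and budget for the range. Evidence for this compression is limited, so borrowed coefficients are unsafe.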